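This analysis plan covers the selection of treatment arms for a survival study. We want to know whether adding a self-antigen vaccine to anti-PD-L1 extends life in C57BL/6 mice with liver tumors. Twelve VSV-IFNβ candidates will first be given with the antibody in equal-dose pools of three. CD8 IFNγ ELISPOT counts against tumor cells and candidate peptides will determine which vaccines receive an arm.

Selection will rest on spleens taken about 30 days after the last dose. At pooled doses, a slowly developing response can be missed on day 10, as is known for Lcn2, so early selection could exclude a worthwhile vaccine.

Treatment will begin early enough for controls to reach harvest, and deaths will be reported. Background-subtracted counts must exceed those of same-day, dose-matched irrelevant-vector controls given antibody, with an antibody-only group alongside. Negatives will be retested individually at 10^7 pfu. Since immunogenicity does not establish benefit, candidates passing either test will proceed to a survival comparison against anti-PD-L1 alone.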